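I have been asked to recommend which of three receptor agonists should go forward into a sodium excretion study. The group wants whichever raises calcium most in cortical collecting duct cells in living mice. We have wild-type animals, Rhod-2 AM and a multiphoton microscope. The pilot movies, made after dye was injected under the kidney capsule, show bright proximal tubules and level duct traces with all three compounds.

I can't rank anything from those traces. Subcapsular Rhod-2 AM leaves collecting ducts almost unlabelled, and an empty cell looks unresponsive. Blocking export with sulfinpyrazone won't rescue it, so access is probably the obstacle. The evidence is only qualitative, and I'll check loading myself.

I need micropuncture. I'll find distal segments by their late filling with intravenous green tracer, then slowly infuse about 100–200 µM dye through a sharp pipette into a tubule or the adjacent interstitium at several sites. After 30 minutes, I want duct cytoplasm clearly brighter than in uninjected regions, with flow intact.

Then I could still pick a false winner, because loaded cells in flowing ducts can peak roughly threefold unprompted. I'll record equal baseline and treatment windows at 1 Hz, calculate background-subtracted F/F₀ with F₀ taken between peaks, and finish with local ATP as a positive control.

My ranking will use each mouse's change in mean signal and peak frequency, compared with vehicle. I'll also track luminal diameter, since a compound could raise calcium just by increasing flow.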